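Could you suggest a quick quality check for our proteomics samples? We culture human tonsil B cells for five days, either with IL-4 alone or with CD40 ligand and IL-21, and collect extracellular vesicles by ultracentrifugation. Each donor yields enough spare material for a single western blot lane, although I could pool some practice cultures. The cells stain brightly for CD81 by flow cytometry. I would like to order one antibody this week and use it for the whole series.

Most people would order anti-CD81 on the strength of that staining. However, surface expression is a poor guide to vesicle blots, and the detectable tetraspanins can shift with stimulation. In seven-day mouse splenic B-cell cultures, IL-4 alone gives reliable CD9 without reliable CD81 or CD63. CD81 becomes strong with LPS, and CD63 with LPS plus IL-4. That evidence is limited and may not transfer to human cells, so don't assume CD9 either.

Get small amounts of all three antibodies and spend your practice cultures on a pilot.

1. Pool each condition separately, and process cell-free medium identically to reveal serum background.
2. Blot about 10 µg per lane, non-reduced, for CD9, CD63 and CD81. Include cell lysate and check loading with Ponceau.
3. Choose a marker that is clearly above background in both conditions.
4. Accept donor samples that show this marker and lack calnexin, provided the lysate shows calnexin. Check a known positive before rejecting a blank lane.

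Otherwise, you could discard a whole treatment group simply because its vesicles carry little of your chosen protein.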